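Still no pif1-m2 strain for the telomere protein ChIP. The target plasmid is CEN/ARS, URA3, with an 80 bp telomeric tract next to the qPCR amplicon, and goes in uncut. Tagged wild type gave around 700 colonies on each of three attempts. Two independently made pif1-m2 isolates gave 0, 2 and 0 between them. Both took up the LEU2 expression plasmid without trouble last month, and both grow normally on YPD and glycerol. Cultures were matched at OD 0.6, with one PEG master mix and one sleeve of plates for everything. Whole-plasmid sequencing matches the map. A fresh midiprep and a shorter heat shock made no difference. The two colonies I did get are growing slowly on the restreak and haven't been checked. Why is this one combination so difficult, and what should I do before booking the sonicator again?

My best bet is the telomeric tract. A circle carrying telomeric repeats can give few or no transformants in pif1-m2 even when ordinary plasmids go in well, so more preps or heavier plating are unlikely to help. Pif1 acts on telomeric DNA, and the repeats may hinder plasmid establishment or maintenance without it. The mechanism is uncertain and your construct needs its own test, since last month's LEU2 result doesn't exclude a uracil selection problem or poor competence now.

1. Transform both isolates and wild type with your plasmid and its tract-free backbone (or pRS316), adding a LEU2 control. Plate the entire mutant reaction for the tract plasmid.
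2. If only the tract plasmid fails, try a shorter or reversed tract, or establish it with PIF1 on a removable plasmid and recheck it after removal. Inducible Pif1 depletion is the fallback.
3. If both URA3 plasmids fail, switch markers, and check for a second uracil mutation. If everything fails, try electroporation.
4. Check both survivors by PCR across the tract and Southern blot, since rearrangement would mislead your ChIP.

Book the sonicator once independent transformants carry intact circles.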